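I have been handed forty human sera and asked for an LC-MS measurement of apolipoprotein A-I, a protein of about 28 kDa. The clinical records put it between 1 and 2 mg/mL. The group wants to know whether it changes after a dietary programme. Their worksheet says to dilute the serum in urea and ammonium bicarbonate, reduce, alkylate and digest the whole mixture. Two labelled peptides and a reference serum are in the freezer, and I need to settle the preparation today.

The usual start is buffered urea, and it has a flaw when the next step is to precipitate albumin away from a scarce, small protein. Salt can send the target into the pellet at lower acetonitrile percentages, while urea may keep albumin dissolved. For that job I would dilute with plain water and use 60% acetonitrile.

My protein is small enough to bring that to mind, but at 1–2 mg/mL it is among the most abundant in serum. I can measure it without removing anything. The worksheet digests the whole mixture, so there is no solvent pellet for it to disappear into. I will keep the buffered urea.

1. I will mix 5 µL of serum with 45 µL of fresh 8 M urea in 50 mM ammonium bicarbonate. Calibrators made from the reference serum and a pooled control will get the same treatment.
2. I will add dithiothreitol to 5 mM and incubate for 30 minutes at 37 °C, avoiding higher temperatures to limit carbamylation.
3. I will add iodoacetamide to 15 mM and leave the tubes in the dark for 30 minutes at room temperature.
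4. I will dilute to 500 µL with bicarbonate buffer, bringing the urea below 1 M, and add the labelled peptides.
5. I will digest overnight at 37 °C with one part trypsin to fifty parts protein by mass.
6. I will acidify, desalt on C18, dry and redissolve the peptides for injection.
7. I will convert the light-to-heavy area ratios into concentrations using the calibrators.

Labelled peptides cannot reveal incomplete digestion on their own, so I will first check that the pool's signal levels off with digestion time. Then I will run each person's samples in the same batch, in random order, and calculate the paired changes.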